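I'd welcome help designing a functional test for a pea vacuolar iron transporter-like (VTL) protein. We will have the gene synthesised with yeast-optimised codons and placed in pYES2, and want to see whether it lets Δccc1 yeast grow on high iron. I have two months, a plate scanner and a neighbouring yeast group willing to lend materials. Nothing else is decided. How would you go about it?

People often fret about plant codon usage in yeast, but your synthesis already addresses that.

The open decision is whose cells will report on the protein. When survival is the readout, everything that the host has inherited contributes, and an identical plasmid can help one strain while making no visible difference to another.

If your neighbours offer Δccc1 from the deletion collection, it will probably be in BY4741. Experience with VTLs is sparse, but some that improve growth in the DY150 background do nothing detectable in BY4741, for reasons still unknown. Borrowing without asking could cost you two months of troubleshooting a sound construct.

Ask specifically for DY150 Δccc1 and its wild-type parent, going further afield if necessary. Prepare the parent with empty vector, and the mutant with empty vector, Arabidopsis VIT1 or your gene. Spot a fivefold series on uracil-free synthetic galactose plates containing either no added iron or 5 mM FeSO4, and adjust the iron if the controls separate poorly. Growth beyond the empty-vector mutant is the signal. You can practise on BY4741 meanwhile, but a failure there needs repeating in DY150 before you draw anything from it.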